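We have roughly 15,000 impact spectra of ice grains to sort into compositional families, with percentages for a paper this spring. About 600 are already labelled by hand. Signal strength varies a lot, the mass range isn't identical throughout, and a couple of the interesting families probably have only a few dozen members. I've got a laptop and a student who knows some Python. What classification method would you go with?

I'd use a random forest in scikit-learn, which suits 600 labels and a laptop.

- Check why the mass range varies. Spectra triggered by arriving Na⁺ lack that line, which may hide salty families that need it for recognition. If family shares differ by trigger mode, train and count using only impact-triggered spectra.
- Calibrate, subtract baselines and bin to 1 u over the shared mass range. Normalise to total signal and take square roots.
- Start with 500 trees and balanced class weights, checking each family's precision and recall by stratified fivefold cross-validation.
- Label another 200 uncertain or potentially rare spectra, then retrain.
- Inspect every rare family candidate. With fewer than ten labelled examples, cosine similarity searches are a better way to find them.
- Hand-check about 50 random spectra per large predicted family to correct the percentages, and bootstrap the errors.

If a few known peaks define your families, simple rules may be easier to defend. If you suspect undiscovered families, cluster first, because the forest only assigns known ones.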